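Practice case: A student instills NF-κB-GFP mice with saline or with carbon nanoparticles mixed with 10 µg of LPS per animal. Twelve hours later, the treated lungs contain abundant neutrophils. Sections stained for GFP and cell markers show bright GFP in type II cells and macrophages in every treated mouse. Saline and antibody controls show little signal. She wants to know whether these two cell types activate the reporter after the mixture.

Reporter staining readily detects strong activation but can miss weak activation.

**1. When does that cause trouble?** After mild sterile stimuli, such as endotoxin-free carbon, inflamed lungs may stain blank. Responders must then be identified by qPCR of purified populations.

**2. Does that apply here?** It does not. Her mixture contains a strongly activating dose of LPS, and the treated sections themselves stain clearly.

**3. How should she proceed?** She should score GFP within each marked population against saline as usual, and report that both activate the reporter after the mixture.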